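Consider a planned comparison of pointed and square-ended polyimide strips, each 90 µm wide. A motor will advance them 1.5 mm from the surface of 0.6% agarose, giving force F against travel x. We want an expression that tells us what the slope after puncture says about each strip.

Film the stained crack first, to obtain its shape and the buried length L. Write F = T + fL, where T is tip load and f is average drag per length. The slope equals f if T and f stay constant and L follows x. But square ends open cones, giving smaller L and roughly tenfold larger F than sharp, thin tips cutting straight. Therefore T, f or both must differ, and images cannot say which. Since laboratories' results disagree, check your own withdrawal force or lubricate before assigning the slope, and choose sharp, thin strips.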